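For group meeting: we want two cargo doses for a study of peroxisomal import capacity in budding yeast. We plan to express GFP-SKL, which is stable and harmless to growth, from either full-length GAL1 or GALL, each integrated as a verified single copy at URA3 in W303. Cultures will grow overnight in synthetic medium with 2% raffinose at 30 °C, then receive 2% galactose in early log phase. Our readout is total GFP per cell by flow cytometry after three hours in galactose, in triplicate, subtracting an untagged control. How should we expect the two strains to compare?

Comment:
We are comparing two versions of one promoter, so we can start with what separates them. GALL is a shortened GAL1 that has lost part of the upstream activating region where Gal4 binds. It still responds to galactose but drives less transcription. With the same coding sequence present as a verified single copy at the same locus, that difference should carry through to protein unless something in our conditions compresses it.

Induction history could do so if both strains were still escaping glucose repression when we sampled. However, overnight growth in raffinose leaves the GAL system ready to respond, and W303 induces well. At 2% galactose we are also well above the low concentrations at which cultures tend to split into responding and silent cells. Saturating the sugar signal fully activates Gal4, but it cannot restore the binding sequence that GALL lacks.

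We might also wonder whether a stable protein lets the weaker strain catch up. GFP-SKL will be lost mainly by dilution, and since it does not affect growth, both strains should dilute it equally. Each therefore accumulates it in proportion to its synthesis rate, even before reaching a plateau. Chromophore maturation delays both signals alike, and three hours should leave enough mature GFP to lift even GALL above the untagged control.

The targeting signal deserves a thought because the higher dose might exceed import capacity. Any excess would then stay in the cytosol, where it still fluoresces and is still counted by the cytometer. GFP is imported folded and remains fluorescent inside peroxisomes, so a ceiling on import would change where the signal sits while leaving the total largely intact.

We should therefore expect both strains to induce, with GAL1 clearly brighter than GALL after background subtraction, probably by severalfold. We can be very confident of the order and less so of the exact ratio, which the triplicates will supply. We can run the comparison as planned.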